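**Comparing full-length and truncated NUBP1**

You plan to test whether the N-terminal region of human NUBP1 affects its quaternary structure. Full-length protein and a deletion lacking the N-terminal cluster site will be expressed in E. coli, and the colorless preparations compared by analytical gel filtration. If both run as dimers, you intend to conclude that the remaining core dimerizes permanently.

Both constructs retain the C-terminal cysteines that form a site between subunits. With or without its N-terminal site, NUBP1 can purify as an essentially cluster-free dimer that strong chelation converts to monomer. Matching peaks therefore cannot establish a permanent dimer. Neither anaerobic purification nor 5 mM DTT solves this.

1. Treat each construct overnight at room temperature with 100 mM pyridine-2,6-dicarboxylic acid in 25 mM MOPS, pH 7.0. Prepare mocks with salt at equivalent ionic strength.
2. Size treated, mock and untreated samples at the same concentration in 5 mM DTT. Include folded versions with both C-terminal cysteines changed to alanine.
3. Remove the chelator and reconstitute treated proteins and mutants anaerobically with up to a 12-fold excess of FeCl3 and Na2S, keeping a sulfide-free control. Desalt and measure size, iron and sulfide without delay.

Call a construct an apo monomer when chelation and mutation both yield monomer. Then judge the deletion by whether it alters the dimerization that requires both sulfide and the shared cysteines.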